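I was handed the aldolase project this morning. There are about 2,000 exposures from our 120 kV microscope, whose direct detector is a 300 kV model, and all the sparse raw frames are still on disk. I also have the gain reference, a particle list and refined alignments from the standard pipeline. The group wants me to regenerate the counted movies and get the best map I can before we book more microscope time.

What matters most is that I spread each large event's single count evenly, putting 1/N on each of its N pixels, while small events keep their sub-pixel centroids. At this voltage, perhaps a quarter of events will be large. Their faint outer charge, probably backscatter, shifts the centroid away from where the electron arrived. The brightest pixel is a better guess, but an even spread beats both because it suppresses high-frequency noise from badly located electrons.

To get events, I will gain-correct, threshold and group connected pixels. I will start by calling five pixels large. That boundary comes from a single detector model, so I need to reconstruct each size separately, with equal event counts and identical particles and alignments. The cutoff belongs where the half-map Fourier shell correlation (FSC) worsens sharply.

I could tune the shares as I^p/ΣI^p, with I the pixel intensity, but I expect the uniform p = 0 to beat p = 1 here.

If our storage format insists on points, I will use brightest pixels for large events and flag them. Before adding their image to the rest, I will multiply its Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR is the signal-to-noise ratio, 2FSC/(1 − FSC), at equal counts. Evenly spread events gain little from this weighting.

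My check will be the SNR ratio against plain centroids, plotted over frequency with all events and fixed alignments, since knife-edge estimates can be too unstable. I am hoping for roughly a fifth more at half Nyquist and more beyond, though resolution may barely move.

Finally, I will rerun everything from motion correction, because cleaner images align better, and that may supply most of the resolution gain. Chromatic aberration could still set the limit.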